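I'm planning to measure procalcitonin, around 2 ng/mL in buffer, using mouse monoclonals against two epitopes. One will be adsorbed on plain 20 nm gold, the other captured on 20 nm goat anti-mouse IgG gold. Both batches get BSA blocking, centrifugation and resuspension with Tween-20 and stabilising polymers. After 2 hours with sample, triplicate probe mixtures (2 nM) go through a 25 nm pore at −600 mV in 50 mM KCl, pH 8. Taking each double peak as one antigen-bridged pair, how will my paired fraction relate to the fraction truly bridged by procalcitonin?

Your paired fraction will overestimate true bridging, probably badly, because the probes can join without procalcitonin.

Both monoclonals are mouse IgG. Any goat anti-mouse sites left free after loading the second antibody can bind the first antibody on the other particle. BSA and Tween-20 reduce nonspecific sticking, but they do not block this specific recognition. These pairs will give the same double peaks as antigen-bridged ones, and larger clusters may form too.

The real signal is also limited. Procalcitonin at 2 ng/mL is roughly 0.15 nM, so with 2 nM total probe it could pair at most about 15% of the particles. Even a few free goat sites per particle would outnumber the antigen many times over, and triplicates would simply reproduce the bias.

Attach both monoclonals directly to gold, or saturate the loaded anti-mouse particles with irrelevant mouse IgG and wash them before mixing. Then confirm that an antigen-free mixture gives few double peaks after 2 hours, and subtract that background.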